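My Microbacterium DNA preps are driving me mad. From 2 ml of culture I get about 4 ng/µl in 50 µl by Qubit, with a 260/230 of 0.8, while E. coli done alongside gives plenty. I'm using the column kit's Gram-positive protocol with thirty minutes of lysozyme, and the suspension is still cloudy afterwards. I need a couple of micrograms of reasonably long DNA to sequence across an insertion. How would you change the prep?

Poor lysis is the likeliest problem, as the cloudiness suggests. Microbacterium has an unusual cell wall that often resists lysozyme. The low 260/230 means little at 4 ng/µl, where traces of kit guanidine dominate the reading.

Harvest 10 to 20 ml in mid to late exponential phase, adding about 1% glycine for the last two doublings to weaken the wall. Wash the cells and resuspend in 1 ml of TE with 20 mg/ml fresh lysozyme and about 250 U/ml mutanolysin. Give them two hours to overnight at 37°C, then add RNase A, followed by 1% SDS and 0.5 mg/ml proteinase K for an hour at 55°C.

Judge lysis after the SDS, when the suspension should clear and turn viscous. Test small aliquots first, and if they stay cloudy, try achromopeptidase in low-salt buffer. If they clear but your yield stays low, suspect a column clogged with polysaccharide and add a CTAB and salt cleanup.

For long DNA, I'd use phenol-chloroform extraction and isopropanol precipitation, or a gravity-flow genomic column. Wash the pellet twice with 70% ethanol, use wide-bore tips and let it dissolve overnight before measuring.

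If enzymes fail, bead beat for 15 to 30 seconds and use your kit. That often leaves fragments of 5 to 10 kb, enough to span a modest insertion, but check on a gel.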